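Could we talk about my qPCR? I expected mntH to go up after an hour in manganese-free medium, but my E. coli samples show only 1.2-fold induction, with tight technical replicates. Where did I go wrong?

You may have done nothing wrong. My best bet is that your two conditions look much the same to the cells. E. coli imports little manganese in ordinary media, so an unsupplemented control may already have little MntR repression. If your control was supplemented, carryover is more likely, since an hour allows only a doubling or two to dilute internal stores.

To address both, grow cells overnight in defined medium without added manganese, dilute into the same medium with and without 10 µM MnCl2, and harvest at an OD600 near 0.3 after at least five doublings. Use acid-washed or new plastic flasks, and put samples straight into RNA stabilizer.

Iron is the next suspect, because Fur also represses mntH and can mask the response. Include a culture given 200 µM dipyridyl for 20 minutes as a positive control. If that induces mntH but manganese omission does not, the assay works, and you should try lower iron or Chelex-treated medium with magnesium and calcium restored. An mntR deletion would show how much derepression is available.

If the positive control is also flat, check for genomic DNA with no-RT reactions, confirm 90 to 110% primer efficiency, and normalize to two stable reference genes. Run three independent cultures next time, as tight technical replicates cannot tell you whether 1.2-fold is real.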